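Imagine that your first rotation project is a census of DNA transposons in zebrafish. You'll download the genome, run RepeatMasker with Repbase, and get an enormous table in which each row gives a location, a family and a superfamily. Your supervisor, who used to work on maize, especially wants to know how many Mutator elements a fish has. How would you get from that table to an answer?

Ask where the superfamily column comes from. RepeatMasker finds DNA resembling a library entry and repeats whatever that entry is called. And in zebrafish, Repbase's supposedly autonomous Mutator entries have shattered reading frames that don't match Mutator transposases. Add up the rows and you could announce thousands of elements, none of them confirmed. Raising the score threshold just gives you closer matches to the same entries.

So test each family before you count it. Translate its consensus in six frames, and search trusted transposases from a broad range of Mutators and other superfamilies, including hAT and P. You want the catalytic DDE domain to match Mutator best. Run known Mutators too, both intact and decayed, because a miss can't discredit a label if they also fail. Keep candidates and controls out of your references.

What about nonautonomous families? First try tying their ends to a validated family.

Then count the supported families, reassign those that clearly belong elsewhere, and list the rest as unconfirmed. If nothing passes, zero would overstate what you know. Tell your supervisor, "None confirmed."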